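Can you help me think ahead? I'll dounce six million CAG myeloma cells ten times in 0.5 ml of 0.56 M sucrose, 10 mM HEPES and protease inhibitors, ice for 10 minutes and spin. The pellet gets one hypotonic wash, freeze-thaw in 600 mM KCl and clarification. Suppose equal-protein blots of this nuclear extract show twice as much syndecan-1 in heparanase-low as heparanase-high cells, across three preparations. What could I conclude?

I first ask what else differs between these lines. Heparanase promotes syndecan-1 shedding, so the heparanase-low cells may well carry more on their surface. Contamination would then fail to cancel, even with identical handling.

Could there be enough to matter? Ten strokes in hypertonic sucrose without detergent will probably leave intact cells and membrane sheets in the pellet, and one wash won't clear them. High salt extracts transmembrane proteins poorly, but freeze-thaw creates fragments that can survive clarification. Myeloma cells have so much surface syndecan-1 that a few percent carryover could rival the nuclear pool, and would recur in all three preparations.

I also wonder whether equal amounts would blot equally. Heparanase trims heparan sulfate, changing the smear's migration, transfer and membrane retention. That could plausibly shift the signal twofold, in either direction, and equal protein loading doesn't correct it.

I would conclude only that this extract gives twice the syndecan-1 signal in heparanase-low cells. To claim a nuclear difference, I'd digest with heparinase III and chondroitinase ABC and compare core protein, alongside whole-cell lysates. I'd also use detergent-washed nuclei, check Na/K-ATPase, calnexin and a salt-extractable nuclear marker, and confirm the location by confocal sections.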